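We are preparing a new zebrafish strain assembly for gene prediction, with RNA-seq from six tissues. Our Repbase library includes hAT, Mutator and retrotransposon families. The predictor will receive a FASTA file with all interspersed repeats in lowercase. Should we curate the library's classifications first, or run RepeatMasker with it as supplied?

You would be accepting someone else's labels, and a wrong one spreads to every copy of its family. That may well occur here. Repbase's zebrafish Mutator entries lack a recognisable Mutator catalytic domain, so a superfamily table could show thousands of copies where none is confirmed.

To do harm, though, the label must enter the result, and your predictor sees only which bases are lowercase. Renaming a family would leave the same stretches masked and give the same gene models. Use the library as supplied, run RepeatMasker with -xsmall for soft masking, and pass the output to the predictor along with your RNA-seq alignments.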